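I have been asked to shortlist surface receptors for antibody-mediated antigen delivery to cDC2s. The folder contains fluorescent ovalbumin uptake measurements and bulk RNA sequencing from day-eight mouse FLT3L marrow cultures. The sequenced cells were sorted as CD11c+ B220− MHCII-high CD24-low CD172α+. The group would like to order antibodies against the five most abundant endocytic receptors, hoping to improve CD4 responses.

Before ranking anything, I need to know whose RNA this is. About half of that gate can be DC-lineage precursors bearing CD115 and CX3CR1. They take up plenty of antigen, prime weakly and contribute macrophage-like transcripts, so their receptors could easily top my shortlist. Finding Zbtb46 in the reads would settle nothing, since they express it too.

I will relabel these libraries "cDC2-gated cells" and request a fresh sort with CD115, CX3CR1 and CD83 added. We will keep samples cold to preserve CD115 and place boundaries using fluorescence-minus-one controls. Within the old gate, I want three fractions: double-positive precursors, double-negative CD83− immature cDC2s, and double-negative CD83+ mature cDC2s. Each gets its own library, uptake measurement and OT-II titration.

A receptor qualifies if the double-negative cells display it, even though their ovalbumin uptake is modest. The antibody order should wait for that answer. Any later animal work needs separate validation, because these precursors have no established counterpart in vivo.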